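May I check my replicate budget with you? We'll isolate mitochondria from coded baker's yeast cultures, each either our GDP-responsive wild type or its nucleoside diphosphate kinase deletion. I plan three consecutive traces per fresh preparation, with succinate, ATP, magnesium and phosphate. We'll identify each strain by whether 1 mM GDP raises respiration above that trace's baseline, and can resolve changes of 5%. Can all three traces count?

Differences in yield won't matter, since each trace supplies its own baseline. You are treating successive readings as equivalent, which can mislead when the earliest is uniquely large. Wild-type stimulation can fall from about 2.3-fold to a lasting 1.25-fold after one trace. Anyone comparing response sizes must therefore separate that trace and confirm the plateau, even with a balanced order.

To mislead you, however, the drop would have to erase the rise. A 25% increase is still well above your resolution, while the deletion gives no stimulation and may slow by 10–15%. Early and late traces will thus give the same identification. Keep your budget at three per preparation, and count them all, including the first.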